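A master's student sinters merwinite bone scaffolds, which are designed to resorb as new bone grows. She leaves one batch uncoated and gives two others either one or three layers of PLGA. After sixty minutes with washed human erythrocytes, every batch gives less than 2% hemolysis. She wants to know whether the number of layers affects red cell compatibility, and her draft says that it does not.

A reactive ceramic goes on altering its medium long after a short assay ends, so equally low early readings can precede large and very different amounts of lysis.

**Question 1. What do her data support?**

They show only that no hemolysis was detected at one hour. By the next day, one batch might remain near baseline while another has destroyed a sizeable fraction of the cells. More sixty-minute replicates would not reveal this. Neither would weighing the scaffolds, because mass loss is not a reliable guide to lysis.

**Question 2. Which experiment would answer her question?**

The essential change is to measure at both 1 and 24 hours, each with its own controls. She should assign three tubes per batch to each duration, preferably repeating across donors, and add 3 and 8 hours if onset interests her. A reasonable, unvalidated loading is 90 mg per 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, identical for all batches. Every duration needs cells in saline, cells lysed in water, and blanks containing scaffold without cells.

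She holds the tubes at 37 °C, spins down the cells, and clears the supernatant with another spin. The corrected signal is A = A541 − A700, minus the same quantity for the appropriate blank. Within each duration, she calculates hemolysis (%) = 100 × (A_scaffold − A_saline)/(A_water − A_saline).

**Question 3. How should she read the outcome?**

She should present both durations and compare layers at 24 hours. The customary boundaries, under 2% for non-hemolytic and over 5% for hemolytic, come from short assays. Appreciable lysis in saline calls for fresher cells, while near-total lysis in every batch calls for lighter loading or an earlier endpoint. She should also measure pH and expose dilute lysate to the scaffolds for 24 hours, because disappearing hemoglobin can resemble protection.

The delayed effect has little evidence behind it so far, and its size for merwinite must be measured. Sealed tubes lacking plasma probably overstate injury in the body.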